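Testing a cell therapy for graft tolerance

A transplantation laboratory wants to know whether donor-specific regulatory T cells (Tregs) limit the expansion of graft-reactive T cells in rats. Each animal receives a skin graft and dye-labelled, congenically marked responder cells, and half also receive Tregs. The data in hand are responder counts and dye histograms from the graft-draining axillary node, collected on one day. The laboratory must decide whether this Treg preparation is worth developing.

The decision requires several organs sampled on consecutive days. Divided responders normally leave the node, and antigen-specific Tregs appear to delay their departure. A treated node can therefore contain more responders, with less dye, even while division is being suppressed.

1. Run a responder-only pilot to locate early division, arrival in the spleen and the fall in node counts. Days 3, 4 and 5 are a starting point, but grafts may take longer.
2. On each day of that window, harvest at least three to five animals per group.
3. Collect the draining node, spleen, graft and a distant node. Record absolute responder counts and dye profiles, excluding transferred Tregs.
4. Stain for Annexin V and viability.

Read the organs together. Lower counts across sites, less dye dilution and unchanged death support reduced proliferation. A surplus of divided cells in the node with a shortage in spleen and graft suggests retention.

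Retention is inferred from limited mouse infection evidence. To check it here, repeat both groups with egress blocked by FTY720. A persisting proliferation deficit is hard to attribute to migration.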